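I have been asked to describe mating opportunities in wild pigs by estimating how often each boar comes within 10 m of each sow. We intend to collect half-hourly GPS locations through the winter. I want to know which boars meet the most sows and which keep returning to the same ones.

I'll interpolate to one-minute positions to catch brief visits, but I can't assume that only adds encounters. In at least one pig population, it produces more contacting pairs while cutting some group-mates' rates. A boar staying beside a sow might therefore look less attentive.

I'll mark each half-hour containing any close minute and compare every boar–sow rate with its raw counterpart. For pairs that decline, I'll rescore using matching fixes, timestamps, threshold, time tolerance and daily denominator. Where encounters still go missing, I'll present mating opportunities under both rates.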